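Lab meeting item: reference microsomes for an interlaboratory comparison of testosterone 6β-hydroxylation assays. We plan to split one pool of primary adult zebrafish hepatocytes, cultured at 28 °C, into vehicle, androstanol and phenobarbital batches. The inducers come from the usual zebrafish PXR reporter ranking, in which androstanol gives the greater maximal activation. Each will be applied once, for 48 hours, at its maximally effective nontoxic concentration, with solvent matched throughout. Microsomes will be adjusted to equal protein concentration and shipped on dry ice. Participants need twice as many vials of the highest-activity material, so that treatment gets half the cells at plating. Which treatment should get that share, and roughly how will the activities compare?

We need the treatment that leaves the most CYP3A protein after 48 hours, since that largely sets testosterone 6β-hydroxylation. The reporter ranking favors androstanol, but such assays usually use cell lines with little drug metabolism. We are dosing primary hepatocytes once, so we also have to ask how long each inducer lasts.

Androstanol is a lipophilic steroid with a free 3-hydroxyl, used at micromolar concentrations, and fish hepatocytes readily glucuronidate and sulfate such compounds. We would expect much of it to disappear within hours, though that is an estimate from its chemistry and depends on cell density. A brief transcriptional pulse would leave little extra enzyme at harvest. Choosing the maximally effective concentration helps only so far, because solubility and toxicity cap the dose. Phenobarbital is typically used near millimolar concentrations and metabolized slowly, so its weaker stimulus should persist for both days while protein accumulates.

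Could phenobarbital fail because fish lack CAR? Its induction in fish is often weak, which limits our expectations, but its activity at zebrafish PXR gives it a route to CYP3A. Inhibition by leftover inducer is a small concern, since microsome isolation and assay dilution should remove most of it. Solvent, loss of basal expression in culture and shipping are shared across batches, and equalizing protein means that extra cells buy vials without changing specific activity.

The risk that survives is giving half our cells to an inducer they clear early. We should give that share to phenobarbital, expecting modest induction, perhaps around twofold as a rough guess, with androstanol lower and close to vehicle. Since this order rests on estimated clearance and the gap could be small, we should assay one aliquot of each batch before labeling any as the high-activity material.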